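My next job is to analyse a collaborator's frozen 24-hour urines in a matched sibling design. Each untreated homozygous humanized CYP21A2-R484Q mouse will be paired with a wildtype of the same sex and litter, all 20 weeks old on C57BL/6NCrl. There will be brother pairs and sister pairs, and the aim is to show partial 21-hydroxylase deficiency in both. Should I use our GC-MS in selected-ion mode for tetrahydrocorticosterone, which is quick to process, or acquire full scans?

Pairing helps with litter variation, but it cannot rescue a comparison between two nondetects. In these mice, tetrahydrocorticosterone can be undetectable in wildtype males, so I could finish with answers for the sisters alone. Selected-ion monitoring is more sensitive, but nobody knows whether the male signal is missing because of sensitivity, recovery or low excretion. I can't assume it would solve this.

I need to capture the progesterone buildup too. The tetrahydroprogesterone with three extra hydroxyls goes up in mutants of either sex, and a method aimed only at tetrahydrocorticosterone would not measure it. Full spectra will also help me document a peak whose structure I must call tentative.

I'll begin with three or four pairs of each sex, divide signals by creatinine and compare within pairs. I'll check pregnanediol isomers and 11-oxo-pregnanediol as well, since one with an authentic standard would be preferable if it separated equally well. Wherever a sex's wildtypes lack tetrahydrocorticosterone, I'll drop it.

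I'm choosing full scans, with the hydroxylated metabolite as my intended main marker and tetrahydrocorticosterone as backing for the sisters.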